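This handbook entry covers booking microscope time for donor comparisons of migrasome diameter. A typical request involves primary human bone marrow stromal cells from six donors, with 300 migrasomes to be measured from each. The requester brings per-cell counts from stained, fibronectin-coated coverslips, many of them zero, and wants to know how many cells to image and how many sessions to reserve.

1. Settle the coating before booking, because yield per cell sets the workload. Fibronectin suits migration, but these cells also leave migrasomes when they retract their edges in place. Poly-L-lysine tends to yield more, probably through firmer fibre attachment.
2. Prepare poly-L-lysine and fibronectin coverslips at 5 µg/cm², using µg/mL = 5 × cm² ÷ mL. Both are needed because the advantage rests on little evidence and its size must be measured locally.
3. Seed passage 3–5 cells sparsely and fix with paraformaldehyde at about 24 hours, since migrasomes can detach later.
4. Stain with fluorescent wheat germ agglutinin and count all around each cell. Verify a sample with TSPAN4, because other membranes also stain.
5. Count over 50 cells per replicate in three independent experiments, and select the coating whose median is reliably higher.
6. Divide 300 by that coating's mean count, including zeros, to estimate cells per donor. Divide the total for all donors by cells imaged per session.
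7. Keep one coating for all donors, so that surface effects cannot pass for donor differences.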